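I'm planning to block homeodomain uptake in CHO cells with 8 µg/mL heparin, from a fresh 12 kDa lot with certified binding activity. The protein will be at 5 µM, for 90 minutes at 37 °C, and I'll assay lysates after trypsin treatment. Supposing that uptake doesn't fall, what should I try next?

Most people would blame dud heparin, but a fresh, certified lot makes that unlikely. Think instead about using a long, many-site molecule to mop up something that outnumbers it. It can end up bundling its partners into parcels that cells readily accept.

Your mixture has 7.5 proteins for each chain, against a capacity near three. Entry of bundles could mask or outweigh competition, and you might abandon a correct hypothesis.

Low-dose heparin can actually multiply uptake, probably through endocytosis of aggregates, so try a dose series next: 0, 2, 8, 20, 60 and 120 µg/mL. That brackets the estimated balance point at 20, and you should see inhibition at the top. The bottom has to be measured, because another cationic peptide is inhibited even there. Examine protein alone and low and high doses by dynamic light scattering, without filtering. If a dose enhances uptake, repeat it at 4 °C with its own heparin-free control, where it should inhibit. Also try a 20-sugar fragment at 37 °C, which should give neither particles nor a boost.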